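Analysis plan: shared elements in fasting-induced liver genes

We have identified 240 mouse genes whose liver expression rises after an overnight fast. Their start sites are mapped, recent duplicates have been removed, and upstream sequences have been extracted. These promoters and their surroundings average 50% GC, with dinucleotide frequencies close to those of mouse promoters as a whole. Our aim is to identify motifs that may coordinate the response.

The usual first choice is one motif search with a background trained on the local sequence. That can fail in AT-rich promoters, where a matched model makes real AT-rich sites unsurprising. Such sets call for a second search against genome-wide promoters, followed by pooling and separate tests. Our promoters, however, already have the genome-wide composition, so the two models would be nearly identical. We will therefore run MEME with the local background alone, confirm that it recovers established motifs, and assess the candidates for enrichment, position and conservation as usual.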